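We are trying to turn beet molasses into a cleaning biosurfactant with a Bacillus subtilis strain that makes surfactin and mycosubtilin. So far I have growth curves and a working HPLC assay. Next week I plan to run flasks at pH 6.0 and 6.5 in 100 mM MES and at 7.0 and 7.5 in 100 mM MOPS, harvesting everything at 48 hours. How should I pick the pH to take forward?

Lipopeptide titers reflect the buffer as well as the pH. At 100 mM, MES can reduce mycosubtilin about sixfold and surfactin sharply too, so your acidic flasks could lose unfairly. Put 100 mM MOPS alone in all four conditions and accept slightly more drift. Measure pH and both products every 12 hours through at least 72 hours, since surfactin can arrive late while mycosubtilin fades. Then pick the best pairing of pH and harvest time. The effect is unverified in molasses, so check it with extra MES flasks at pH 6.5.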